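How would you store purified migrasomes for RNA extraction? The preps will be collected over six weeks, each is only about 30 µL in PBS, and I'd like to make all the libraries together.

Lyse each prep as soon as it is made, store the lysates at −80 °C, and extract them all together at the end. Lysis inactivates RNases straight away, whereas freezing in PBS can rupture the vesicles and expose their RNA on thawing. Six weeks as a frozen lysate is no problem.

I would add 700 µL of QIAzol to each 30 µL prep in a low-binding tube, vortex well, leave it for five minutes at room temperature, and freeze it. If you use TRIzol LS, bring the sample to 250 µL with RNase-free water and add 750 µL. Take any aliquot for particle counts, microscopy or blotting first. Any RNase protection treatment also has to happen before lysis, while the membranes are intact.

Extract with a low-input column kit that retains small RNAs, such as miRNeasy Micro, include a DNase step, and elute in about 14 µL. If you need several batches, spread your experimental groups across them, and do the same across collection dates. Adding an equal amount of spike-in RNA to each thawed lysate lets you track recovery, and a blank prep from unused medium will reveal background from serum and reagents.

If you prefer to avoid phenol, 350 µL of RLT Plus with 1% β-mercaptoethanol also stores well at −80 °C, although the standard protocol loses small RNAs. If you need intact particles too, snap-freeze a separate aliquot with about 25 mM trehalose and thaw it only once. Skip RNAlater, because the vesicles are hard to recover from it.

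Take one spare prep through freezing, extraction and ideally a library in the first week, so that you learn early whether you need to pool. The yield will probably be too low for a NanoDrop, so use a Bioanalyzer Pico chip or RT-qPCR. A low RIN need not mean degradation, as vesicle preps can contain little intact ribosomal RNA, and a random-primed, low-input library kit is the safest choice for long RNAs.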